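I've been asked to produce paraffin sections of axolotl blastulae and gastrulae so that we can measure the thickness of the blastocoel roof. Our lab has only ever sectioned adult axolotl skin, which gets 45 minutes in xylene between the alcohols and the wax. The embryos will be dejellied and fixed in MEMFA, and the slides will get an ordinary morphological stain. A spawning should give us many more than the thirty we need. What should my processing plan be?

These embryos are full of yolk, and a schedule that suits skin tells me little about them. My instinct is to keep xylene brief to avoid brittleness. Yet brief clearing can be too little for some embryos: in bench experience, yolk-rich early Xenopus embryos section better after staying in it overnight. That benefit hasn't been established in other yolky species, so I'll find out on surplus axolotl embryos before processing the thirty.

First, I'll fix one batch in MEMFA for at least an hour and leave it in 70% ethanol for 24 hours. The whole batch will then get an hour in absolute ethanol and an hour in absolute isopropanol. Dehydrating them together keeps that step from muddying the comparison.

Next comes the split, with several embryos in each half and the stages matched. One half gets our usual 45 minutes of xylene. The other gets 12–16 hours in pure xylene. Both stay at room temperature, and clearing time must be the only thing I vary.

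Each half then goes into paraffin at 65°C for one hour and is embedded. I'll cut both at the same thickness, within 8–10 μm, on the same microtome, and stain them alike.

I'll ask a labmate to code the slides so that I can count intact sections for each embryo without knowing its treatment. I'll need to keep the damaged sections too, or I would only be comparing the best of each group.

I can settle the decision rule now. If the long clearing gives more intact sections and the stain is satisfactory, I'll adopt it. If there's no difference, I'll use whichever fits the day. If it gives fewer, I'll cut the time back, and if neither half is usable, I'll examine dehydration and infiltration. The thirty measurement embryos will then go through whichever schedule comes out of this.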